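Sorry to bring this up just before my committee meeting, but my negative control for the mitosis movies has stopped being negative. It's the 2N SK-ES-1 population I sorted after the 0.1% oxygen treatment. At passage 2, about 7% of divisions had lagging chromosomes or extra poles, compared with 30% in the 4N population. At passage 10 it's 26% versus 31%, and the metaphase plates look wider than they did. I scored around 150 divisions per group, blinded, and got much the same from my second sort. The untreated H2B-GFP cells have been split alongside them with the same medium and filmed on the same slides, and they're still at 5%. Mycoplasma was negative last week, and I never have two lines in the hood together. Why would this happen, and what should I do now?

Your 2N population has most likely drifted toward tetraploidy as a delayed effect of the hypoxia. Sorting captures only that day's DNA content, and SK-ES-1 diploids sorted after severe hypoxia can develop nuclei like their 4N siblings' over later passages in normal oxygen. Wider plates and an error rate approaching the 4N group's both fit, while the stable untreated cells argue against medium or imaging problems.

Delayed cytokinesis failure is plausible but unproven. A few tetraploids could also have come through the sort and expanded. Both could recur in a second sort.

- Run DNA content on passage 10 alongside untreated cells, the 4N population and passage 2, if frozen. Gate singlets and include a tube mixed with untreated cells as an internal standard. A shrunken 2N peak with a new 8N peak would support doubling.
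- Confirm with 30 to 50 metaphase spreads. If ploidy is unchanged, look for aneuploidy and stain for extra centrosomes.
- Restart from early stocks, film within two or three passages of sorting and check every fraction's ploidy every other passage and at filming. Use never-hypoxic, passage-matched sorted diploids as your future negative control.
- To separate carryover from new doubling, follow verified 2N single-cell clones from treated and untreated cultures. Repeated doubling only in treated clones points to a lasting hypoxia effect.

Before the meeting, measure plate widths in your existing movies. Present untreated cells as the negative control and the 2N result as a reproducible time course with ploidy testing pending. Your passage 2 comparison still stands, and delayed instability could be a finding in itself.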